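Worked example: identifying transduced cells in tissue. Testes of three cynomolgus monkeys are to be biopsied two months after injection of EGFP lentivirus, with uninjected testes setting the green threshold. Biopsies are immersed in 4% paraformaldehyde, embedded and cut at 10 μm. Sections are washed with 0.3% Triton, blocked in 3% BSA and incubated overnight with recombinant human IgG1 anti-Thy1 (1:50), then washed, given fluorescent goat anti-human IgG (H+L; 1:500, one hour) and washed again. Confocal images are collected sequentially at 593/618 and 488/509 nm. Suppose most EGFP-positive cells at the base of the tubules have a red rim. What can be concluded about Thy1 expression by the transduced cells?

Let's list what our secondary can bind. Ordinary stickiness should be modest after BSA and washing at 1:500. But goat anti-human IgG (H+L) also recognises macaque IgG strongly, and BSA won't block that. Our biopsies were fixed by immersion, so the animal's own antibody is crosslinked in place.

Where is it? The blood-testis barrier keeps IgG out of the inner tubule, but spermatogonia sit on the blood side, bathed in interstitial fluid. So endogenous IgG can outline exactly the cells we care about.

Now we compare rough amounts. Interstitial IgG at a few mg/mL is about 20 μM. A 12 μm cell surrounded by a 20 nm gap has about 10 femtolitres of fluid around it, holding some 100,000 IgG molecules. A well-expressed surface antigen might offer 10,000 to 100,000 copies. Even with substantial losses during processing, the two signals are comparable, before we count the adjacent basement membrane.

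Sequential imaging limits bleed-through, and uninjected testes set the green threshold, but neither tells us what the red represents.

So we can conclude that there are EGFP-positive cells at the tubule base, but not that they express Thy1 or are stem cells. We should expect rims even with the primary omitted, and should check that on adjacent sections of injected testis. To measure Thy1, we need a directly labelled primary with a matching isotype control, or a rabbit or mouse anti-Thy1 with a secondary that does not recognise monkey IgG. A germ-cell marker would also exclude transduced Sertoli cells.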